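A little melittin, a peptide from bee venom, opens non-replicating virus particles enough for DNA synthesis. Normally that synthesis needs a stabiliser called IP6, yet these lightly treated particles can do without it. Possibly some remaining membrane holds their cores together.

Now take mouse nerves. At 10 millimolar, lidocaine releases a peptide through two ion channels. At 30, even nerves lacking both channels release it, partly by drawing on internal calcium. In each assay, the product keeps coming by other means, and a real requirement drops out of sight.

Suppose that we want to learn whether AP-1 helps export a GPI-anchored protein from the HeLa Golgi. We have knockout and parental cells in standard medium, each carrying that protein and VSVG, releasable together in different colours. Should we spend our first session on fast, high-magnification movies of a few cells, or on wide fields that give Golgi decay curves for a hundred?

Notice that a decay curve also counts product without asking how it got out. Deleting AP-1 is our version of withholding the stabiliser or deleting the channels, and our other means is tubules pulled along microtubules. A hundred curves would confidently suggest that AP-1 hardly matters.

Take the movies. Without AP-1, cargo can leave on time but apparently unsorted, so look for extra tubules containing both colours, which normally travel apart. Then measure exit. Unlike those other assays, ours has no stimulus dose to adjust, so we disable the bypass directly. Run both lines with and without 10 micromolar nocodazole, present from four hours before release. Controls should still export, while the knockouts should now take nearly twice as long as they do.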